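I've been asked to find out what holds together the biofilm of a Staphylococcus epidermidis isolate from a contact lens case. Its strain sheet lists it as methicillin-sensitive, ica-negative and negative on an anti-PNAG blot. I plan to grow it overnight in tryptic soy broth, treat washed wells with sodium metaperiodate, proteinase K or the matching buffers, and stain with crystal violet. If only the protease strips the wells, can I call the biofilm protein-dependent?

That reading can mislead when a strain makes the polysaccharide PNAG. Some PNAG-dependent biofilms survive periodate, so a mixed matrix can pass for protein alone. Labs differ on seeing this, and with a possible producer I'd check periodate against the PNAG-cleaving enzyme dispersin B.

This isolate, though, lacks the synthesis genes and its blot is negative. There's no PNAG to overlook, so dispersin B is unnecessary. Without claiming to exclude other polysaccharides, I'll run the plate as planned and record protein dependence if proteinase K clearly removes more than its buffer does.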